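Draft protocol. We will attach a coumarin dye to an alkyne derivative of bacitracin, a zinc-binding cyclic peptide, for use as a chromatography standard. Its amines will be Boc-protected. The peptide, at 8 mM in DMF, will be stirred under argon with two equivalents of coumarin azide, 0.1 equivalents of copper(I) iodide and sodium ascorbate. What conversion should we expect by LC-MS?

Comments. The substrate is a known metal binder, and it outnumbers a metal catalyst. Such molecules can hold the catalyst out of circulation, and blocking one kind of binding group leaves the others available.

Bacitracin's affinity for zinc is reason to suspect an affinity for copper, and Boc on the amines leaves its many amides exposed. Conversion could be low or nil, costing you the derivative.

The peptide caspofungin can fail to click without a ligand even when Boc-protected, probably because its remaining groups sequester copper. Laboratories differ on this, and for bacitracin it is only a suspicion. Please supply a ligand from the outset, and test the need for it:

1. Premix copper(I) iodide and 2,2′-bipyridine, guessing 0.2 equivalents of each to begin with.
2. Add this to the peptide and azide with 0.4 equivalents of ascorbate, under argon.
3. Run a small ligand-free portion alongside, at the same copper loading.
4. After two hours, check both for loss of alkyne and the summed mass of the partners.
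5. If the bipyridine reaction is slow, warm it to 60°C, and confirm product before purifying.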